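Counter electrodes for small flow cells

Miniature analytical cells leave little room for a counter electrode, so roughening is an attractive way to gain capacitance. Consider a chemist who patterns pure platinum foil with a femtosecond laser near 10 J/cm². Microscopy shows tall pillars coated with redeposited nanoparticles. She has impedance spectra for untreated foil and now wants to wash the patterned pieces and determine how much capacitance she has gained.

The customary wash is ethanol sonication, which can remove part of the gain being measured. On similarly patterned Pt-10Ir, one minute can detach pillar fragments reaching 5–10 µm, reducing capacitance and charge storage. So much relief survives that a final micrograph raises no suspicion. A jet of CO₂ snow stabilizes that alloy comparably and usually costs less performance, with fragments reaching only 2–4 µm.

Whether pure platinum behaves alike is untested, so the chemist should check as follows.

1. Assign at least three foils each to snow, sonication and no cleaning.
2. Record identifiable pillars by SEM before any treatment.
3. Spray the snow group at about 30° to the stage, just enough to clear nanoparticles, and sonicate the second group.
4. Relocate those pillars and measure what is missing.
5. Cycle all foils 45 times in phosphate-buffered saline (−0.6 to 0.8 V against Ag/AgCl, 50 mV/s), then image again.
6. Rank the stable surfaces by charge storage and Randles-fit capacitance per geometric area.

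Uncleaned foil may score highest, but part of its score comes from particles that detach.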